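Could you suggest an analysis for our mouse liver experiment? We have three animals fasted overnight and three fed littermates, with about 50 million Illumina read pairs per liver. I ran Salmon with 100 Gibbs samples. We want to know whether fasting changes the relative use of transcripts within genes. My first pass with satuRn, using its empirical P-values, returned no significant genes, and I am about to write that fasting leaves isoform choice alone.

Hold that sentence. With three to five animals per group, satuRn often misses real switches. The rewritten diffSplice is much more sensitive and keeps false discoveries under control, provided you correct the extra variance from reads matching multiple isoforms.

1. Install at least edgeR 4.6 and limma 3.64.
2. Read the Salmon folders with catchSalmon, and take `catch$counts / catch$annotation$Overdispersion`.
3. Make a DGEList with gene identifiers, and only then apply filterByExpr and normLibSizes.
4. Run glmQLFit, followed by diffSplice with those identifiers and the fasting coefficient.
5. List transcripts with topSplice's t-tests and genes with its Simes or F-tests.

Please keep the divided matrix out of your satuRn script. It would put more false hits near the top, so leave that input raw. You can reuse it for limma or gene-level DEXSeq, but it will not rescue DRIMSeq.

Not every group has seen these benefits. Verify that division raises your prior degrees of freedom and that the t-test P-value histogram is flat away from zero.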